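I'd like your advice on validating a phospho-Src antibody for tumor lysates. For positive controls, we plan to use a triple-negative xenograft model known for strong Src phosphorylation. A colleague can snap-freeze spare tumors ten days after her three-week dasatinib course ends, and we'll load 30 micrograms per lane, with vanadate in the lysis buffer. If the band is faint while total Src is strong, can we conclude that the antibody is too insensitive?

A positive control works only if it still contains the signal, and yours will have spent weeks under a treatment that lowers it. Waiting out a drug's time in the bloodstream doesn't guarantee that the tissue has regained its former state. A faint band might thus be an accurate reading of these tumors, and you could reject a perfectly good antibody.

Xenografts can show depressed phosphorylation of Src family kinases for one to three weeks after prolonged dasatinib. Why is an open question, and there is too little evidence to predict how faint your band would be. Src substrates and other targets such as DDR1 are affected too, so the same caution covers antibodies against those sites. Choosing the fastest-growing tumors won't protect you, because regrowing ones can also be suppressed.

Ask your colleague for four or five vehicle tumors from the same model, frozen immediately, and make those your positive controls. Run the treated lysates beside them, normalized to total Src, and judge the antibody's sensitivity from the vehicle lanes.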